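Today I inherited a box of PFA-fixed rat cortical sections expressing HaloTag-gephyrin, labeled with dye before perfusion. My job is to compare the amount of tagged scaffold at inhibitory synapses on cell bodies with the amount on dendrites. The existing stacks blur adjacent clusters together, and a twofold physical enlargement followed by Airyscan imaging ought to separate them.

A rushed preparation could understate gephyrin, since routine softening can remove protein along with its dye. I will leave the tissue undigested and undenatured.

I need mild anchoring (acryloyl-X at 0.033 mg/ml for one hour) and a gel of 2.7 M acrylamide, 0.2 M acrylate and 0.2 mg/ml bis-acrylamide. Once set, it goes straight into pure water for three hour-long soaks. Intact mouse brain only doubles that way, so I shouldn't need PBS.

Labs disagree about cracking, and rat tissue may differ. I'll measure and inspect a spare section before committing the box.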